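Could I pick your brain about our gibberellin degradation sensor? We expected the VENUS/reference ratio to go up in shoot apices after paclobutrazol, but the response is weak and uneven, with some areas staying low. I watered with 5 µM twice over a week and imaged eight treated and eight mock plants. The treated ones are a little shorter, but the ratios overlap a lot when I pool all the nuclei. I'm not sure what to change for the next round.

My best bet is incomplete GA depletion, given the mild dwarfing, with pooling hiding what response there is.

1. Reanalyze first, taking one median per plant for matched L1 regions. Some areas may normally stay low. If one is the Arabidopsis inflorescence meristem center and you use pRPS5a-driven VENUS-2A-TagBFP, compare a nondegradable control, since that ratio dips there even without a degron.
2. Compare mock, 5, 20 and 50 µM drenches at a fixed volume per pot, starting earlier. Look for clearly compact, dark green plants, and match developmental stages. Keep trays separate, as paclobutrazol spreads and persists.
3. Give some treated apices 100 µM GA3 for about four hours. A clear fall shows that the sensor responds.
4. Check raw channels in the low patches. Weak reference signal suggests poor expression or depth, while VENUS near background needs more sensitive imaging.

If stronger dosing fails, try dissected apices on medium containing paclobutrazol for 24 to 48 hours.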